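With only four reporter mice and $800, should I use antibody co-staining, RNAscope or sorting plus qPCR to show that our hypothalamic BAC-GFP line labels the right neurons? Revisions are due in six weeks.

I'd use RNAscope for the endogenous transcript, combined with anti-GFP immunostaining. It tests identity cell by cell while preserving anatomy, and avoids a common hypothalamic problem: many neuropeptides and receptors stain poorly in cell bodies. The catch is cost. Your $800 should cover a probe and GFP antibody, but probably not a full kit too, so ask a core or neighboring lab for reagents and order this week. If you can't borrow them, HCR RNA-FISH is usually cheaper.

Antibody co-staining is the better choice if you already have a knockout-validated antibody that labels somata, as good oxytocin or vasopressin antibodies do. A BAC reporter can retain a native fragment fused to GFP, which guarantees overlap if the antibody binds it, so first compare the sequenced GFP junction with the immunogen and check that staining looks the same in wild-type tissue. I'd skip sorting and qPCR, which could consume all four mice and show only enrichment.

Perfuse with 4% PFA, postfix overnight, cryoprotect and cut 14 to 20 µm sections into several series, storing spares at -80°C. Pilot on one series with positive and negative control probes. Pretreatment weakens native GFP, so immunostain after hybridization, reducing the protease if necessary. Make sure the probe doesn't recognize sequence retained in the BAC transcript, or the reporter could validate itself.

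Count rostral, middle and caudal levels in at least three mice. Report, per animal, both the percentage of GFP cells expressing the transcript and the percentage of expressing cells labeled by GFP. Aim to finish the pilot by week three, leaving time for one repeat.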